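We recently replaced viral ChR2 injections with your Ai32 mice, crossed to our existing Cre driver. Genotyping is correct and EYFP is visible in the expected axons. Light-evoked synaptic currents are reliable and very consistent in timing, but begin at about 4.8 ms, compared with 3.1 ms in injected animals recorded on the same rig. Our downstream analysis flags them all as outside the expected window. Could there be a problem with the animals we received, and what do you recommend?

The animals are very probably fine. Correct genotypes, the expected EYFP pattern and reliable, tightly timed currents all suggest that the cross works. Ai32 probably gives less ChR2 per axon than a multicopy viral infection, so axons take longer to reach threshold. With a strong flash, that delay repeats on every sweep, so mean onset can shift while jitter stays as low as with virus. An onset of 4.8 ms is compatible with a monosynaptic response, and your window was probably just tuned to the virus.

I would check three things in a handful of cells:

- Run a power series with 1 to 2 ms pulses, extending to 5 ms if needed. Measure jitter as the standard deviation of onset across single sweeps, and expect that it may rise near threshold. If onset shortens with brighter light and jitter at high power stays below roughly 0.5 ms, slower charging is the likely explanation. Onset need not reach 3.1 ms.
- Compare the opsin and conditions. Ai32 carries ChR2(H134R), so a faster viral variant such as Chronos could explain some of the gap. A cooler bath or illumination farther from the terminals also adds delay.
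- Apply 1 µM TTX, then add 100 µM 4-AP. A response that disappears and returns supports a direct connection. Rescued currents are usually slower and may need 5 to 10 ms pulses, so do not use them to set your window.

If the connection is direct, set a separate Ai32 window from your measured distribution, perhaps 3 to 7 ms to start, and rerun the flagged recordings. A known monosynaptic connection in the same cross makes a good latency benchmark. Keep your jitter criterion unchanged unless your own sweeps show that it needs widening. Fix those criteria before comparing experimental groups, and analyze viral and Ai32 timing separately.

Bear in mind that Ai32 labels every cell that has ever expressed Cre, including during development, so you may be stimulating inputs that your injections never reached. Look for EYFP cell bodies near the recording site and in other regions that project there.

If responses are not rescued, weak expression could still be responsible, so it does not prove a polysynaptic route. Homozygous Ai32 animals should give you more ChR2, while viral injection remains the better choice when you need input from one defined source.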